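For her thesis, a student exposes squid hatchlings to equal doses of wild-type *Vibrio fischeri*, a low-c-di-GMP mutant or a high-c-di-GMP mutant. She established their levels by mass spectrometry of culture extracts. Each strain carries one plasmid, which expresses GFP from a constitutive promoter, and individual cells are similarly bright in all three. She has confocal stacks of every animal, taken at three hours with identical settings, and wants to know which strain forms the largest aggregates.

**1. Most people would start by outlining the green aggregates and comparing their areas. Is that appropriate?**

Yes. Such a comparison can mislead when the fluorescence comes from a c-di-GMP biosensor whose expression climbs with the signal. The strain that induces the sensor most may then aggregate abnormally in the host, making both its size and its sensor reading unreliable. That design calls for separate animals with a plain constitutive label. This student's bacteria already carry just such a label, and their c-di-GMP was measured chemically. There is no responsive reporter for the high strain to overproduce, so she can use her existing images.

**2. How should she carry out the analysis?**

She should first code the files so that she scores them without knowing the strain. Next, she should fix one definition of an aggregate and apply the same projection, background subtraction and threshold rule to every stack. She then outlines aggregates in the GFP channel, converts pixels to square micrometers, and records number and area for each animal, entering zero where none formed. Because aggregates in one squid are not independent, each animal should contribute one value per measure, such as total area. Finally, she should plot those values by strain and compare them with a method suited to skewed data, such as a Kruskal-Wallis test followed by corrected pairwise comparisons.

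**3. What can she conclude?**

She can rank the strains by aggregate size at three hours, as far as the uncertainty allows. Aggregation varies widely among animals, so an inconclusive test does not establish that two strains are alike. If the high-c-di-GMP mutant has clearly smaller or larger aggregates, she can report that as its phenotype. She should describe the c-di-GMP values as culture measurements, since that is where they were made.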